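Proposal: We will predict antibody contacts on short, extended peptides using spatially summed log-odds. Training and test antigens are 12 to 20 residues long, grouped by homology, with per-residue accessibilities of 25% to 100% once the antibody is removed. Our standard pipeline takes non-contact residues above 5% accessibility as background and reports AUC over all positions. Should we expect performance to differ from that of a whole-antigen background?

Review: A selection rule applies here to fitting but not to scoring. Such rules can weaken a predictor by hiding a distinctive group of negatives on which it is later tested. With folded antigens, the hidden group is the core: excluding it strips surface-versus-core composition from the log-odds, and adding exposure does not make good the whole loss.

That requires some residues to fall below the threshold. The least accessible position in these peptides is at 25%, well above the 5% cutoff, so none is excluded.

Both backgrounds contain exactly the same residues, and will give the same table and the same AUC. There is nothing to gain from running both. Proceed with the standard pipeline as written, fitting within the homology groups assigned to training and scoring every position.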